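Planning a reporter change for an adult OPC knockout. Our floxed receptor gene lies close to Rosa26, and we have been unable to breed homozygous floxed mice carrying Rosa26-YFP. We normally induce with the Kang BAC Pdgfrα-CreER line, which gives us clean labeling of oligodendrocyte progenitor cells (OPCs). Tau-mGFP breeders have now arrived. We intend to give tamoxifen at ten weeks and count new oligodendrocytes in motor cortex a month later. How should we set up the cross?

The reporter swap puts the Kang driver together with Tau-mGFP. Although specific with Rosa26-YFP, this driver can give GFP throughout the CNS with Tau-mGFP, hiding individual cells at both 7 and 30 days. Cutting tamoxifen to one dose is unlikely to help. The evidence is limited and the cause is unknown.

Cross Tau-mGFP to the less efficient Rivers Pdgfrα-CreERT2 line instead, checking provenance because the names are so alike. Before breeding cohorts, stain pilot tissue for GFP and PDGFRα at days 7 and 30, alongside vehicle-treated and Cre-negative controls. You need individually resolvable cells. Expect a subset of OPCs to be labeled as well as their progeny, and check that this fraction matches between genotypes.

Rivers recombines only about half of OPCs, which can dilute a phenotype, so measure receptor deletion independently of GFP. Then confirm the result in Kang mice without Tau-mGFP. Give 0.2 mg/mL EdU in drinking water from day 7 for about 24 days, verify that nearly all OPCs are labeled, and compare densities of EdU-positive, CC1-positive cells.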